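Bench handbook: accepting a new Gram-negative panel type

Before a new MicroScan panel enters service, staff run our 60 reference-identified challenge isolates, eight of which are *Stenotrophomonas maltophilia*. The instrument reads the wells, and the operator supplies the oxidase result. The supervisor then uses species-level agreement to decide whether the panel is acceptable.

Verify the oxidase product on *S. maltophilia* first.

1. Test two brands on standard controls and ten confirmed isolates outside the challenge set, because controls alone miss this species' product-dependent readings.
2. Select the brand reading them as negative while detecting positive controls, because one positive entry can produce another non-fermenter's name.
3. Cross-check suspect positives with a different brand, since repeats share the same bias.
4. Recalculate using the selected brand's reading and the original wells. Keep positives shared by both, as some are real.
5. Log disagreements, because the supporting evidence is slight.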